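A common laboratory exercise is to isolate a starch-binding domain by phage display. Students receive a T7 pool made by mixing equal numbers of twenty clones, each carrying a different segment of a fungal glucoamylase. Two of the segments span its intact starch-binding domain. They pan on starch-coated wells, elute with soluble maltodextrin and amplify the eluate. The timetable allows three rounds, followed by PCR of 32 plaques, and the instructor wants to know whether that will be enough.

Three rounds are enough for this pool. Selections on carbohydrates need to be much longer when the desired clone begins extremely rare and must be found among a few dozen plaques. With a net gain of perhaps 10- to 15-fold per round, a clone at one in 10⁸ takes six or seven rounds to make up a tenth of the population.

Here, two clones in twenty carry the domain, so binders make up a tenth before panning begins. Their starting odds are 1 to 9. A tenfold gain per round would bring them to about half the pool after one round, about 90% after two and about 99% after three. Even a considerably smaller gain would make them easy to find, and additional rounds would only use up class time.

The class should follow the timetable, amplify the inserts from 32 plaques and sequence representatives of the commonest sizes. Aligning those sequences to the gene reveals the region they share. A binding assay with the purified fragment then confirms that it recognizes starch.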